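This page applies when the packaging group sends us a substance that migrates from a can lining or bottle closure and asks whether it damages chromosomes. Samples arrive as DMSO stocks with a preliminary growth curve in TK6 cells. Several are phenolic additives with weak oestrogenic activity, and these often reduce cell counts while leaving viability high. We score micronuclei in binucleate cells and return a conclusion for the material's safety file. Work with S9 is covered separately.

1. Plan exposures of 4, 23 and 48 hours in the same run. The last is essential before calling these samples negative. One day can miss oestradiol despite cytotoxicity and recovery, possibly because delayed cells reach mitosis only after washout. The 4-hour arm catches substances that act best in brief, high doses.

2. Seed at 100,000 cells/mL one day ahead. Include controls for every arm, because the cultures will differ in age at harvest.

3. Choose concentrations separately for each arm, since longer contact can require over tenfold less substance. Count parallel cultures without cytochalasin B, which would prevent cell numbers from rising. Calculate doublings as log2(final count/initial count), corrected for dilution. Set the top concentration where 100 × treated doublings/control doublings is near 50.

4. Keep cultures below one million cells/mL and log all dilutions. Controls in the longest arm overgrow easily.

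5. Wash at the end of exposure, then add 4.5 µg/mL cytochalasin B for 23 hours. Harvest at 27, 46 and 71 hours from dosing. This period marks dividing cells as binucleate, but cannot replace time with the substance.

6. Score all arms, ideally in three independent experiments. A significant, concentration-related increase beyond historical limits at acceptable toxicity is positive in any arm, and should be reported with its exposure time. A negative without S9 requires three valid, negative arms.

7. Check negatives by measuring cell cycle distribution or p21 at the end of exposure. Strong arrest casts doubt on the timing, although it does not demonstrate genotoxicity.

8. Justify the 48-hour arm in the safety file, because it exceeds the standard 1.5–2 cell cycles. Its support is limited to oestradiol, so describe it as a precaution for these additives. Omit it if a shorter exposure is already clearly positive.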